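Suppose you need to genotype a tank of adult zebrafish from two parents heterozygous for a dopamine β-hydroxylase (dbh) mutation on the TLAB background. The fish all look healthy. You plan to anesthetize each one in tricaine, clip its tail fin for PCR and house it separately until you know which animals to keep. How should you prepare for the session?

**1. Does a healthy-looking tank mean that the usual anesthetic dose will suit every fish?**

No. Homozygotes grow up normally and should make up about a quarter of the tank, yet they often die after clipping under the usual 0.16 mg/ml tricaine and survive 0.08 mg/ml. The evidence is anecdotal and concerns adults of one allele on TLAB. The cause is unknown.

**2. How should you clip fish whose genotypes you don't yet know?**

Use 0.08 mg/ml from the first animal, since any of them could be homozygous. Keep exposure short and handling gentle. This dose hasn't been shown to be adequate for siblings, so confirm that each fish is unresponsive before cutting. Write down anesthetic depth, exposure time, recovery and deaths, then compare them by genotype after PCR.

**3. What decides the dose for the next tank?**

If anesthesia is too light or deaths concentrate in homozygotes, stop clipping and review the anesthetic and handling with your veterinarian. If the fish stay unresponsive and the homozygotes survive, keep 0.08 mg/ml.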